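**Choosing the bulk ingredient**

To a vascular physiologist, sorbitol looks like a harmless way to adjust osmolarity. However, exchanging glucose for it slows the spontaneous beating of lymph vessels with osmolarity unchanged, possibly because the tissue metabolises it. Even the control is depressed, and mannitol makes a better substitute.

A protein formulator may place equal faith in the gentle detergent CHAPS. Yet a domain can melt roughly ten degrees lower in buffer containing it, probably because detergent favours the unfolded state. Both cases suggest that weak chemistry becomes influential when there is enough material behind it.

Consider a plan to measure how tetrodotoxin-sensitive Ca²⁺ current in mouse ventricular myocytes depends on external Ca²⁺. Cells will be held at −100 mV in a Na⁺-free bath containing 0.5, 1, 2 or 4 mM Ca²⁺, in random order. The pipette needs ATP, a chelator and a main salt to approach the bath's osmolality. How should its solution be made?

The main salt corresponds to the sorbitol and detergent: it is chosen for support and greatly exceeds the substance under study. Its particular side effect must be learned from channel physiology. Both usual cations, Cs⁺ and K⁺, pass outward through Na⁺ channels, and tetrodotoxin subtraction combines their exit with Ca²⁺ entry. The curve would be displaced outward, suggesting a false threshold below which no Ca²⁺ enters. In apical cells, masking can be complete even at 2 mM.

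As with sorbitol, the remedy is substitution. Combine 150 mM impermeant N-methyl-D-glucamine, 4 mM Mg-ATP and 5 mM EGTA, and titrate to pH 7.3 with HCl. Base the bath on the same cation. At each Ca²⁺ concentration, subtract a record in at least 10 µM tetrodotoxin. If any difference current is outward, allow longer dialysis and check for drift before fitting the curve.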